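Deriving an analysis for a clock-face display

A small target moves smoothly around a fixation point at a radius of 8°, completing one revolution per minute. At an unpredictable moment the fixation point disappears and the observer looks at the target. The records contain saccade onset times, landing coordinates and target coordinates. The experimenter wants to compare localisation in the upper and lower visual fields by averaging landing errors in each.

Each landing point combines an estimate of position with the movement made towards it. For radius R and saccade gain G, the eye lands GR from the centre, leaving an inward error of (1 − G)R.

A target making f revolutions per second covers 2πR degrees per turn, so its speed is v = 2πRf. An approximate empirical rule gives G = 0.39 + 0.56 exp(−0.010v). Subtracting this from the stationary gain of 0.95 shows that motion adds an inward error of 0.56R[1 − exp(−0.010v)].

This term becomes substantial at tens of degrees per second, even while attention follows easily. Requiring a gain of 0.85 therefore limits v to about 20°/s, and f to 20/(2πR).

Here f is 1/60, so v is only 0.84°/s. The added error is about 0.04°, far smaller than ordinary landing scatter, and it would remain negligible even if the rough constants understated it twofold. For saccade amplitude, this target is effectively stationary.

The planned analysis can proceed. Subtract target position at saccade onset from each landing point, average by observer and visual field, and compare the paired means.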